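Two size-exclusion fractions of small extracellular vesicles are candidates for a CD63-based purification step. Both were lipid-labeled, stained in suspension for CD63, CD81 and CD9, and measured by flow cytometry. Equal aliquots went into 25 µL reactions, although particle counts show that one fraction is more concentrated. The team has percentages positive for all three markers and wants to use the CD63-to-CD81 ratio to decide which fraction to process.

Start with how a percentage arises. The cytometer detects a vesicle by its dye and calls it positive if bound antibody carries it past a gate. Setting background aside, the measured fraction is p = f × d, where f truly carries the marker and d is the share of carriers labeled sufficiently.

The measured ratio is thus (f63/f81) × (d63/d81). Labeling cancels only if both markers are detected equally well.

Now consider the tube. Antibody mass in ng is concentration in µg/mL times volume in µL. At 10 µg/mL, 10^7 vesicles receive 250 ng in 25 µL but 1,000 ng in 100 µL, where they are also more dilute. Which change matters is unsettled, but d63 can be about fourfold lower in the small reaction while d81 is unchanged. Doubling concentration may not repair this, whereas fewer vesicles can help. The more concentrated fraction could therefore look CD63-poor through staining alone.

It follows that d must be stabilized for each marker before dividing.

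1. Match inputs by count. For 10^7 vesicles, begin with CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL.
2. Test combinations of 2.5–20 µg/mL, 2.5 × 10^6 to 10^7 vesicles, and 25 or 100 µL, with concentration-matched isotypes.
3. Incubate unfixed for 45 minutes at room temperature, mixing in darkness, then clear unbound antibody on a 300 kDa filter.
4. Acquire with a vesicle fluorescence trigger and under 5% aborts. Require proportional counts on dilution, loss of positives in detergent, and few antibody-only events.
5. Select the least costly condition where p, rather than intensity, rises no further with antibody, volume or reduced input. Recalculate both ratios there.

A plateau does not prove that d equals one. The starting values derive from a single melanoma line and stop at 100 µL, so verify them in both fractions.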